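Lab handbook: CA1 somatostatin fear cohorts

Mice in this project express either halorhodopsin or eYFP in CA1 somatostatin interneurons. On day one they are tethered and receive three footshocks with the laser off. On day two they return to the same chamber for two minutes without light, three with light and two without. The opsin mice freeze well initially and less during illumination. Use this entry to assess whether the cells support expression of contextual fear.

1. Compare the light-induced change in freezing directly between opsin and eYFP mice. For each animal, subtract percent freezing in the first period from percent freezing under light. This ordinary comparison answers the question, and the eYFP group accounts for illumination and for freezing that fades with time.

2. Record the day-one laser setting with the analysis. When these cells are silenced during shocks, a memory can come to depend on that state and look absent without it. Such cohorts need renewed silencing in both training and novel contexts, checked locally because results vary among labs. Here the shocks came without light, so silencing could not have become part of the memory. No extra context is needed.

3. Score the videos blind, with one freezing threshold for all animals. Mask visible laser light where possible, since flicker can register as movement and imitate the effect.

4. Confirm that both groups froze comparably in the first two minutes. This shows that both learned and had similar room to decline.

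5. Plot 30-second bins across the session. A drop at light onset followed by recovery supports an acute effect, while a steady decline in both groups points to time in the chamber.

6. Verify expression and fiber placement, applying exclusion rules set in advance. The conclusion concerns CA1 only if the light reached the intended cells.

7. Check whether silencing changes locomotion in an open field, because increased movement can lower freezing without affecting memory.

8. Report the group difference in change scores with a confidence interval, treating each mouse as one observation. If the opsin group drops further and locomotion is unaffected, conclude that silencing impairs expression of contextual fear. Make no claim about formation, since the cells were left alone during learning.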